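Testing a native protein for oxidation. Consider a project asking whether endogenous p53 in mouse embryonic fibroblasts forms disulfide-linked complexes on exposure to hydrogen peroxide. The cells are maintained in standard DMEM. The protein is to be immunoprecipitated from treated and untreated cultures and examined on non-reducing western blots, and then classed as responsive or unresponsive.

A negative result in one medium is too little to support that classification. In HEK293T cells overexpressing p53, a peroxide bolus yields no clear complexes in high glucose, yet roughly matches diamide after low-glucose culture. Whether native p53 in fibroblasts behaves this way is unknown, so the design should include both media.

Divide one culture between 4.5 and 1 g/L glucose, trying both overnight and several days of adaptation. In each medium, leave one dish untreated, give one H2O2 and give one diamide as a positive control. After about 15 minutes, block free thiols with N-ethylmaleimide, lyse with iodoacetamide and immunoprecipitate. Run every sample with and without reductant. Count a high-mass band as peroxide-induced only if it disappears on reduction and is stronger than in the untreated dish from the same medium.

If peroxide induces bands in both media, stay with the usual DMEM. If only diamide works, try continuous peroxide generation with glucose oxidase before classing the protein. If peroxide works only in low glucose, adopt that medium and report both results with their glucose concentrations.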